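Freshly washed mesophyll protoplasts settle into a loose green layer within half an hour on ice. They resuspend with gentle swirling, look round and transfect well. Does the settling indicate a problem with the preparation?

No, that is what healthy mesophyll protoplasts do. They are large, full of chloroplasts and denser than W5 and similar wash solutions, so they sink when left standing. The standard Arabidopsis protocol relies on this, using the 30 minute rest on ice to collect the cells before the W5 is replaced with MMg. Yours resuspend easily, stay round and transfect well, so there is no reason to change the preparation.

You can use the settling to save a spin by drawing off the supernatant, leaving a little liquid over the green layer, and gently resuspending in the next solution. Just remember that they keep sinking while you work. Swirl immediately before counting and again every few aliquots, using a wide-bore or cut tip, so that each transfection receives about the same number of cells.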